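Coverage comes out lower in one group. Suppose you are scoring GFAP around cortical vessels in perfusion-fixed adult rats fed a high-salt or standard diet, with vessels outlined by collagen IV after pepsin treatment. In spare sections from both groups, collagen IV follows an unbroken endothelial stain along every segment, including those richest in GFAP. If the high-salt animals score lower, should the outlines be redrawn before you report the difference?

No. Keep the collagen IV outlines.

Redrawing is called for when the stain leaves out part of the vascular tree. In perfusion-fixed adult rat cortex, segments with abundant GFAP very often stain faintly or not at all for collagen IV, despite pepsin, and so never get scored. The test is whether collagen IV tracks an independent, continuous vessel label through those segments. Your spare sections show that it does on both diets, so your mask contains the vessels you intend to measure.

Finish the analysis as usual:

1. Use the same retrieval and staining conditions as for the spare sections.
2. With diet concealed, segment collagen IV and apply a perivascular band of fixed width.
3. Divide the GFAP-positive area within the band by the total band area.
4. Sample similar depths and vessel calibers, and compare diets using one value per rat.

State the agreement with the endothelial stain in your methods. If the difference holds across animals, report it as reduced perivascular GFAP coverage.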